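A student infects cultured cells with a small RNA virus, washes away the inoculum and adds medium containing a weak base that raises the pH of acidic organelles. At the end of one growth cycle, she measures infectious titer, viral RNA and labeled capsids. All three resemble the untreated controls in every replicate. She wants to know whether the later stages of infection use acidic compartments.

**1. The base was present during all the later stages. Has she therefore tested them all?**

No. By the time those stages began, the cells had already spent hours in it. The identical dose, newly applied while virus is accumulating exponentially, can strongly depress all three measurements. Her replicates share one schedule and would all miss this. She can say only that continuous exposure left final yield unchanged.

**2. Which experiment should come next?**

She should vary when treatment begins. From a synchronized growth curve in her own cells, she picks five starts: directly after adsorption, before the exponential rise, in its middle, at its end and on the plateau. She adds intermediate starts where needed, because sensitivity can disappear within a sixth of the cycle. Each start has separate cultures and a control given the same medium change. She samples at addition and harvests the remainder together.

For titer and RNA, she calculates log10(treated/control), where 0 means no effect and −1 means tenfold less. A final value equal to that at addition suggests halted accumulation, while a lower one indicates loss. She tests entry separately by binding virus in the cold, warming briefly with the base and washing it out.

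**3. How should she interpret the outcome?**

If every start is harmless and a pH probe confirms neutralization, she can call acidification dispensable. If later addition inhibits more, she has found a drug-sensitive window. She should repeat it with bafilomycin and measure vesicle pH there under both schedules. Acidity returning only during long exposure would support compensation.

To locate the defect, she examines empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining. Before blaming assembly, she checks viral translation and compares with a replication inhibitor.

Evidence for such reversals is limited, and neither compensation nor injury from a sudden pH shift is an established cause.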